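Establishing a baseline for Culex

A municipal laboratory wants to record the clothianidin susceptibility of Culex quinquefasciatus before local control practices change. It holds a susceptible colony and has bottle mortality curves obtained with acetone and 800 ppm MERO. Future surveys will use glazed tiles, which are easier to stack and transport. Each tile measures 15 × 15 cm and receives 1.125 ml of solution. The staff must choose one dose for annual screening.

A hasty conversion by area would make susceptible mosquitoes appear resistant. Such scaling works roughly for insecticides in plain acetone, but those requiring MERO can be about 10–200 times weaker on tiles. Clothianidin is also far more responsive to MERO concentration there, so the adjuvant must be chosen before the dose.

Begin with 2000 ppm MERO in acetone, and verify that the colony tolerates this mixture alone. Extra MERO narrows the gap without closing it. Using that diluent throughout, prepare eight concentrations in fivefold steps from 10 mg/ml, giving 500 to about 0.006 mg/m². Dry the tiles for one hour, expose colony adults for 30 minutes and score deaths at 24 hours.

Add doses where mortality climbs, and confirm a plateau near 100% on separately coated batches. Take twice the LC99.9, the concentration killing 99.9%, as the provisional screening dose, and keep all conditions fixed.

The evidence is narrow and concerns Anopheles, so the Culex curve must decide. Include susceptible controls in every survey, alongside standard bottles for formal reporting.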